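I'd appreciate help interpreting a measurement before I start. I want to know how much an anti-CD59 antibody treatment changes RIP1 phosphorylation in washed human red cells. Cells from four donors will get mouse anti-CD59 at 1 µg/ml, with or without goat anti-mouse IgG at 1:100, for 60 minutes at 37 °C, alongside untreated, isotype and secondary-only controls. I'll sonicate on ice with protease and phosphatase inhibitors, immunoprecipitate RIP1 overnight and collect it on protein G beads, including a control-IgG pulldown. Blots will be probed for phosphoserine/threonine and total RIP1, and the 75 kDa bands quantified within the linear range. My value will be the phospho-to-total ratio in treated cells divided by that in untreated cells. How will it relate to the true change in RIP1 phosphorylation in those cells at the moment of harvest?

Cold lysis with phosphatase inhibitors largely preserves the phosphorylation present at harvest, and immunoprecipitation lets a general phosphoserine/threonine antibody report on RIP1. Dividing by total RIP1 corrects for uneven recovery, while your control-IgG pulldown reveals any 75 kDa material brought down independently of the RIP1 antibody.

One might wonder whether coating and clustering any surface protein would trigger the same response. A nonbinding isotype would not fully test that, but phosphorylation caused this way would still be a real effect of your treatment. It bears on whether the mechanism is unique to CD59, and does not distort the amount of change you are measuring.

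With a clean control pulldown and bands in the linear range, your value should therefore approximate the true fold change at harvest, within ordinary blotting error. A value of two means roughly twice as much detectable serine/threonine phosphorylation per RIP1 molecule. Calculate it against each donor's own untreated cells, separately with and without cross-linking, and summarise the four donors with a geometric mean.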